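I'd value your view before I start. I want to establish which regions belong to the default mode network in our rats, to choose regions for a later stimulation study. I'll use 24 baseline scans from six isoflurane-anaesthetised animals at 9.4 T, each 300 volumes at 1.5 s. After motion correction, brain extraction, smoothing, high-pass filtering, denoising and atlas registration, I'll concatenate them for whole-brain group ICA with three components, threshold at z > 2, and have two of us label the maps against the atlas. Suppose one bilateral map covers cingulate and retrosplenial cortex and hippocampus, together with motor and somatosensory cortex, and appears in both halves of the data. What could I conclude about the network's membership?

The interpretation depends on what a component can represent when only three are allowed. The rat brain contains considerably more than three resting networks, including default mode, sensorimotor, visual, auditory and subcortical systems. Reducing the data to three dimensions forces ICA to merge or omit some of them. Cingulate, retrosplenial and hippocampal regions are expected in the default mode network, while motor and somatosensory cortex usually form separate components. Their appearance together is just what too few components would produce, so this effect is large enough to explain the whole observation.

Isoflurane could reinforce the merger by synchronising activity across the cortex, particularly at deeper levels, and a lenient threshold of z > 2 would then admit weakly associated regions. These contributions are plausible but secondary. Agreement between halves offers no protection, because both share the same anaesthetic and three-component constraint. Two observers can likewise agree on the anatomy of a merged map.

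The supported conclusion is that these regions share a reproducible, broad signal under these conditions. The map most likely combines the default mode and sensorimotor networks, and it does not establish motor or somatosensory cortex as members. The existing data should be reanalysed with roughly 15, 20 and 30 components, splitting by animal to assess stability, and checked with retrosplenial and motor seed maps, with and without adjustment for the global signal. Sensorimotor cortex will probably separate out. Stimulation regions should be chosen from those that consistently stay with the cingulate and retrosplenial core, allowing for that core dividing into anterior and posterior parts.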